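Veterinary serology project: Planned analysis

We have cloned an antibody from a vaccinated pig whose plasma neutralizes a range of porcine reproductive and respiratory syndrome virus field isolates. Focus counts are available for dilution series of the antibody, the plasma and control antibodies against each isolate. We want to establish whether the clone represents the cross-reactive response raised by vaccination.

The customary first step would be to compare IC50 coverage with plasma coverage. However, a clone with the right specificity can plateau below 50% inhibition and appear inactive. We will therefore fit plateaus freely and, if several lie near or below 50%, score all isolates by the concentration that removes 20% of foci. This provisional threshold must exceed irrelevant-antibody scatter and leave weak antibodies narrow. We will compare these IC20 values with plasma ID50, ranking resistant isolates jointly weakest. Shared positives and a strong negative rank correlation will support a match, without establishing protection.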